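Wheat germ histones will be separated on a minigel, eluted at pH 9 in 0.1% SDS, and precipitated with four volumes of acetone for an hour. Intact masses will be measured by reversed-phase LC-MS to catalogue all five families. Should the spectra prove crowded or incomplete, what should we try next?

My concern with this draft is that a supposedly passive step combines ingredients that can react. Side reactions divide one species among several, and gentler versions of the step may preserve the cause. In fluorine-18 labelling, a neutral eluting salt barely stops amino acid esters from losing their handedness, probably because it releases base from the cartridge.

Likewise, chilling your acetone would leave it in contact with base, which probably converts it into protein-reactive products. Your catalogue could gain fictitious entries.

With gel-eluted histone standards, acetone can give +98 Da satellites and no detectable H1, and cold or speed is no dependable cure. For wheat on your instrument this is a suspicion, so test it:

1. Split an eluate, keeping half for the original method.
2. Bring the other half to about 25% trichloroacetic acid, ice for 30 minutes and spin.
3. Wash that acidic pellet twice with cold acetone, dry and redissolve.
4. Compare spectra. If acetone precipitation was responsible, the acid-treated half should retain H1 and lack the satellites.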